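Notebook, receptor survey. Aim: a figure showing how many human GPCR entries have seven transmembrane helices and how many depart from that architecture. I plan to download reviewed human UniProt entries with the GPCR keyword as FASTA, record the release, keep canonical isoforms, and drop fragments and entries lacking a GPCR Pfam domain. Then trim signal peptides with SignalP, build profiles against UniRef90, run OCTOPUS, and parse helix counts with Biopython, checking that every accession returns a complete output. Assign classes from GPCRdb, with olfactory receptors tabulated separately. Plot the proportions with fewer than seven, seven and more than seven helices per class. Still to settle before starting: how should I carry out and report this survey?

I want to trace what each step could do to the helix count. Keeping canonical isoforms and dropping fragments removes truncated sequences, which suits a survey of entries. The Pfam filter removes wrongly included proteins, but it also selects for families defined by a seven-helix fold. I would therefore expect very few real departures to remain.

SignalP trimming prevents a signal peptide from being counted as an eighth helix. However, many GPCRs use their first helix as an uncleaved anchor, and a mistaken cut could leave six. Divergent UniRef90 homologues could blur some profiles, but these families are well represented, so I see no reason to change the database.

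OCTOPUS concerns me more, because it adds its own errors to whatever variation exists. GPCR helices contain functional polar residues and prolines, and the seventh is often only weakly hydrophobic. A predictor can miss such a helix, merge neighbours or count a hydrophobic stretch in a large extracellular domain. Each mistake still yields a complete output and passes the parsing check. Even an error rate of roughly a few percent could outnumber the real exceptions. Related receptors would also share errors, creating convincing differences between classes. Separating olfactory receptors stops them dominating the totals but does not remove that bias.

I am fairly confident that the planned figure risks showing mostly prediction error as architectural diversity. I would run the pipeline with two changes. First, check every entry not scored as seven against GPCRdb helix assignments and an experimental structure or confident model, using the untrimmed sequence. Second, label the plot as predicted helix counts, dividing the apparent departures into prediction or trimming errors, supported exceptions and unresolved cases. Only the supported exceptions should be described as departing from seven helices.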